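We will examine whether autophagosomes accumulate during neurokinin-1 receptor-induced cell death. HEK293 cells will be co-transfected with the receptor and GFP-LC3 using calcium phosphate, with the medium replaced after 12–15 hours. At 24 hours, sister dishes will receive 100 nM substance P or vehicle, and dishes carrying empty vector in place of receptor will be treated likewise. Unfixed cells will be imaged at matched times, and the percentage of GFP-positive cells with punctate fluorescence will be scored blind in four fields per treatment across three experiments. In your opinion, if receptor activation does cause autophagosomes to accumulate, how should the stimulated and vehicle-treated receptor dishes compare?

Receptor dishes given substance P should show a clearly higher percentage of GFP-positive cells with puncta than their vehicle-treated sisters, where fluorescence should remain mostly diffuse.

Overexpressed GFP-LC3 can aggregate, and calcium phosphate transfection can itself induce some puncta, so the vehicle value is unlikely to be zero. However, sister dishes share the same transfection, medium change and imaging times. That background should be similar in both and would not create a difference that depends on substance P. The empty-vector pair, which should score alike, tests for effects of the peptide without the introduced receptor. A consistent, blindly scored increase confined to stimulated receptor dishes would therefore support autophagosome accumulation.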